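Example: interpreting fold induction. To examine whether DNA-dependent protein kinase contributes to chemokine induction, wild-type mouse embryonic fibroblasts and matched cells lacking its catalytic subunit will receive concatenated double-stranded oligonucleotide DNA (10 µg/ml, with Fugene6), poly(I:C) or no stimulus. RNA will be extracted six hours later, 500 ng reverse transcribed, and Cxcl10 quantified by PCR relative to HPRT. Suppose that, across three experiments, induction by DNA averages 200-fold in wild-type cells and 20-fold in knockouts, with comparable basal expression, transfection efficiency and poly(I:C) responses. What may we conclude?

What I am measuring is Cxcl10 transcript relative to HPRT at six hours. The transfected oligonucleotide should not amplify with those primers, and comparable basal expression means the fold difference is not a denominator effect. If the catalytic subunit contributed nothing, I would expect about 200-fold induction in both lines.

Could the knockouts just be poor responders? Comparable transfection argues against reduced delivery, and the normal poly(I:C) response shows that shared downstream signalling and the Cxcl10 gene work. A general defect large enough to cost tenfold should have appeared in those controls.

I also wonder whether a single time point catches a shifted peak. Cxcl10 RNA normally accumulates over hours and stays elevated, so a tenfold gap would need a large shift specific to DNA. An earlier peak that has already collapsed is unlikely, and a long delay would itself mean that the protein contributes.

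I conclude that DNA-PKcs is needed for full Cxcl10 induction by transfected DNA in these fibroblasts, with about 90% less induction at six hours in its absence and the response to RNA spared. The remaining 20-fold induction shows that some signalling is independent of it. The knockout does not tell me whether kinase activity is required or whether the protein is itself the sensor.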